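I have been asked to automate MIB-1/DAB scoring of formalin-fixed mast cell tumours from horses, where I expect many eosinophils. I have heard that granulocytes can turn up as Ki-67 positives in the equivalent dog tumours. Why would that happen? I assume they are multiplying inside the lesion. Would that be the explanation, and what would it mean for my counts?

In dogs, granulocytes can stain weakly and some reactive stromal cells label, potentially inflating percentage and density. Granulocytes do not divide, though, so my explanation fails. Their staining is probably nonspecific.

For the horses, I will flag markedly inflamed or stroma-rich tumours as unreliable unless I count only mast cells. I will also identify about 100 detected positives on inflamed slides. If nearly all are tumour cells, I will keep them all. If other cells are common but pale, I will try adding strong nuclei per mm². If they are often dark or unrecognisable, I will try KIT/Ki-67 double labelling.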